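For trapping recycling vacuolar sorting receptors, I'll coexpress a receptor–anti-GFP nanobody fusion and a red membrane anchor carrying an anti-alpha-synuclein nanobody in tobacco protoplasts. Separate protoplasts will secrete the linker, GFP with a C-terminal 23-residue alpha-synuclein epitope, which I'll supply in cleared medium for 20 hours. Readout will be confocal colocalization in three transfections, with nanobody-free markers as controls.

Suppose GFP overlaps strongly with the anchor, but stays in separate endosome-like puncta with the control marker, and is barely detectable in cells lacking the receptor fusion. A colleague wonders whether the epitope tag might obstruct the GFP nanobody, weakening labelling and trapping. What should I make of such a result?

The anti-GFP nanobody recognises a surface on the folded GFP barrel, while the alpha-synuclein epitope extends from the flexible C-terminus. One linker can therefore bind the receptor fusion, enter the cell with it, and then bind the anchor when the two meet in the same compartment.

For the tag to interfere, those 23 residues would have to cover the nanobody's binding site. That is unlikely for a short, flexible tail, and GFP ordinarily tolerates C-terminal fusions without losing nanobody binding. The result also answers the question: GFP accumulates appreciably only when the receptor fusion is present, so the tagged linker binds well enough to label it. Weak binding would reduce the signal and could not create anchor-specific overlap.

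The trap is working as designed. Receptors pick up the linker, are endocytosed and reach the anchor's compartment, where the second nanobody holds them. With the nanobody-free marker, they keep their usual endosome-like distribution. Consistent overlap across the three transfections supports the conclusion that recycling receptors pass through the anchor's compartment.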